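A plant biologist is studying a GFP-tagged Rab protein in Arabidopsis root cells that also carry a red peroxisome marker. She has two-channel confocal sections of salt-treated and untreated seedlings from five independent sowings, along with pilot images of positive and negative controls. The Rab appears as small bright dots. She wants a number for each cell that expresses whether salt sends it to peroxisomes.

A protein carried on vesicles can accumulate beside an organelle without entering its outline. Manders coefficients and within-mask intensity can then stay flat despite recruitment. Dividing by a surrounding ring is worse: if the interior is unchanged and arriving vesicles double the ring's brightness, the ratio halves.

Begin, therefore, with intensity profiles across peroxisomes in each treatment. Coincident peaks justify overlap. Offset peaks call for a score that credits neighbors, which can be built as follows.

1. Define the objects. Median-filter each channel to suppress noise, apply a top-hat filter to remove diffuse background, and threshold to binary masks.
2. Define nearness as sharing a sliding square window. Within it, count peroxisome pixels m, Rab pixels p, and pixels belonging to either mask, u.
3. Reward balanced presence. The factor min(m/p, p/m) equals 1 for equal areas and shrinks as either dominates. Assign zero if either is missing.
4. Credit overlap without requiring it. Because u equals m + p minus the shared pixels, (m + p)/(2u) runs from 0.5 for separate masks to 1 for identical ones.
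5. Multiply to obtain S = min(m/p, p/m) × (m + p)/(2u). Equal neighboring patches now earn 0.5 where overlap gave nothing.
6. Average the nonzero scores per cell in every condition, then compare sowing means.

Tiny windows lose neighbors, while huge ones only compare total areas. Test powers of two from 4 pixels to the cell's width on the pilot controls, and fix the best separator before analyzing the experiment.

Since S depends on area and zeros are discarded, vary the thresholds and count the dropped windows. Since crowding also creates neighbors, compare dot-to-peroxisome distances with those of dots randomly repositioned within the same cytoplasm, excluding the vacuole.

The index has had little validation, and those distances may serve equally well. An increase supports nearby accumulation but does not demonstrate contact.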